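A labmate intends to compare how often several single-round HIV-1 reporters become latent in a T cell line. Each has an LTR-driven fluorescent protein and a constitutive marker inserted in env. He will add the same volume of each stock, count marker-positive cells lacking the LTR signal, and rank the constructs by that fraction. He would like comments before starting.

This ranking could reflect vector design and dose. Markers lying between the tat/rev exons can drain Tat and Rev, manufacturing silence. Since labs disagree on this, he should test each reporter by transfecting it beside its unmodified parent and comparing gag-normalized spliced tat and rev RNA by RT-qPCR. Constructs near parental levels can stay. Those far below need the marker moved downstream of the second coding exons, followed by another measurement. Heavier infection can also reduce latency, so he should replace equal volumes with titrations and rank the constructs where total infection matches.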